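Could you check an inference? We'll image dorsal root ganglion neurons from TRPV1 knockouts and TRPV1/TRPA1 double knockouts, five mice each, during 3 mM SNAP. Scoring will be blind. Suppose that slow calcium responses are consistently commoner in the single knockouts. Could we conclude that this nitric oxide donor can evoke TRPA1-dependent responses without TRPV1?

You're studying one protein in the absence of another, and a deletion can handicap the partners left behind. TRPV1 deletion can nearly extinguish TRPA1's SNAP responses, although acute blockade mostly spares them and mustard oil still works. Reports vary across labs and agonists, so anyone measuring each channel's share should check deletion against blockade.

To mislead, though, this effect needs you to draw a conclusion from responses that are missing. Yours rests on those that remain. A weakened TRPA1 could shrink the excess over double knockouts, but couldn't create it.

So yes. Run the comparison as planned and, given that result, report that TRPA1-dependent SNAP responses can occur without TRPV1 in your cultures.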